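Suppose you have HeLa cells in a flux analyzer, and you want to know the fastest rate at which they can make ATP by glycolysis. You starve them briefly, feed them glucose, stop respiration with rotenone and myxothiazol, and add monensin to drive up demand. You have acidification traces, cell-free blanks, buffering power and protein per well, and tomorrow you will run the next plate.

Put sugar-free cells on that plate, some with glutamine and some with pyruvate, and starve, inject and analyze them identically. They should read zero, yet they can show roughly a sixth of the glucose capacity. Blanks miss this floor, and the respiratory correction is already zero. Its size rests on one cell line, so measure yours. Call the glucose capacity G and each sugar-free value B, and report G, B and B/G. Then see whether your conclusion survives using G − B. That is only a sensitivity check, because glucose might change the background.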